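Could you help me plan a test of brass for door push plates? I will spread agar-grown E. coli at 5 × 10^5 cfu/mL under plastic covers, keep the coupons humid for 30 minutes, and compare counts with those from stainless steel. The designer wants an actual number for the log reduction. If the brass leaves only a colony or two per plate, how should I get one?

Try a denser inoculum, still agar-grown and exposed for 30 minutes, since growth method and timing both change the kill. On pure copper, wet E. coli films show no detectable fall in 30-minute log reduction from about 10^5 to 10^9 cfu/mL, so extra cells yield extra survivors. That isn't established for brass, and labs differ on density. First run both densities side by side from the same replicate cultures, with steel controls, briefly enough to count both. Calculate log10(steel count / brass count). If the values agree within replicate scatter, adopt the denser suspension.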